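Slice a heat-set pea protein gel made with calcium, and you may find holes left by trapped air. They probably explain why it can squash easily even when gentler measurements show no loss of stiffness in its network.

Likewise, in hippocampal slices, neurons expressing Fos give smaller calcium signals per spike, for reasons unknown, and so can seem less active than equally busy neighbours. Both comparisons are skewed by a side property of the specimen.

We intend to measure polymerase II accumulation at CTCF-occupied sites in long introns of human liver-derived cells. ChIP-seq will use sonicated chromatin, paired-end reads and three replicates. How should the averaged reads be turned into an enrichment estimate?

Again the objects compared are built differently, and construction can shift a reading unaided. Chromatin packing takes the place of bubbles or dim fluorescence, although here the error runs upward. CTCF sites yield surplus DNA, probably because they are open, and so mimic accumulated polymerase.

Input chromatin can rise two- to threefold there, even with flat IgG and control sites. Sequence matched input to comparable depth, and select unbound controls at equivalent positions in the same transcripts. In each bin, divide the ChIP-to-input ratio at CTCF sites by that at controls, and test the four counts with Fisher's exact test. A value near one means no detectable enrichment. Accept a higher value as occupancy only after excluding an input dip and confirming it by an independent assay.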